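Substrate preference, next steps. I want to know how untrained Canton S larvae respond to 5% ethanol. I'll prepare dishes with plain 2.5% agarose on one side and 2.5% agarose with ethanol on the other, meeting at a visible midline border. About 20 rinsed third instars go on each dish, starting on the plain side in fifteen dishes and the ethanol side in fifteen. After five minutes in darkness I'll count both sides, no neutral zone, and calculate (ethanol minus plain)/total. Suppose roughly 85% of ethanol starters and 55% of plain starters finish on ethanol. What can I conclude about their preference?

The detail that stands out is that the outcome depends on the starting side. Ethanol starters give an index of +0.7 and plain starters give +0.1. Fully redistributed larvae would give the same value from either start, so after five minutes some are still where they are because they were put there. That is unsurprising for animals that crawl a few centimetres a minute, with frequent pauses and turns.

Could that lag produce the apparent preference? It would have to favour ethanol overall, and with fifteen dishes starting on each side it favours both sides equally. Indifferent but slow larvae would give mirror-image results, such as 65% and 35% on ethanol, averaging 50%. Here the average is 70%. Put another way, 55% of plain starters ended up across the border, whereas only 15% of ethanol starters did. The +0.1 among plain starters should therefore not be read as indifference, since they reached it against the handicap of their starting position, just as the +0.7 was helped by it.

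The starting effect is thus about 0.3 index units in either direction, and the balanced design averages it out, leaving a preference index of about +0.4. With roughly 20 larvae per dish, counting noise alone gives a standard error of roughly 0.04 across thirty dishes. Even if variation between dishes doubled that, the result would sit well clear of zero.

I can conclude that untrained Canton S larvae prefer 5% ethanol agarose to plain agarose in this five-minute assay. I'll calculate an index for each dish, test the overall mean against zero with dishes as the replicates and starting side as a factor, and report about +0.4 with its confidence interval, showing the two starting groups alongside it.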